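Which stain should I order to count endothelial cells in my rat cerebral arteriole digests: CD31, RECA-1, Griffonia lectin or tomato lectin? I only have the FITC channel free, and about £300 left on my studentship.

Order a FITC-conjugated anti-rat CD31, such as clone TLD-3A12. It is the best fit for counting by flow, and a small vial should be within £300, though check VAT and delivery. I'd rank the options as follows:

1. CD31 gives one-step staining and distinguishes endothelium from smooth muscle. Platelets and some leukocytes also carry it, so perfuse well and gate out small debris.
2. RECA-1 is very selective for rat endothelium and would be my choice for sections. It is usually sold unconjugated, so you would need a secondary and a test on dissociated cells.
3. Tomato lectin is good for labelling vessels by perfusion, but in a digest it also binds microglia and macrophages.
4. Griffonia lectin also binds myeloid cells. In rat brain arterioles digested with Liberase TM and trypsin, it can label smooth muscle and miss the endothelium, so you could count the wrong cells entirely. This varies between labs, so check it against CD31 before trusting any count from it.

Start the CD31 antibody at about 1 µg per million cells in 100 µl for 30 minutes on ice, then titrate down. Include a viability dye if your panel allows, and set the gate using a tube lacking only CD31.

Trypsin and papain can damage CD31, so use a collagenase-based digest where possible. Before spending anything, try borrowing a few microlitres to test on your own prep. If the epitope doesn't survive, try RECA-1 on cytospins.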